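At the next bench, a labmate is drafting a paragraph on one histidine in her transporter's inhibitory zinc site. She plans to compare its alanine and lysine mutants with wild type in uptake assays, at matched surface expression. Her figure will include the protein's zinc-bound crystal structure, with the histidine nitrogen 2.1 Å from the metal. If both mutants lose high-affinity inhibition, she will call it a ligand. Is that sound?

Yes. Such assignments become unsafe when alanine changes nothing and the claim rests on lysine or cysteine shifts or a simulated loop. In the dopamine transporter, those shifts occur at a position that probably doesn't contact zinc. Results on that differ between labs, and the check is the distance in an experimental structure. Her figure already supplies it: 2.1 Å is a coordination bond. Losing inhibition with alanine would agree with that geometry. She should run the comparison as planned and, on that result, name the histidine as a ligand.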